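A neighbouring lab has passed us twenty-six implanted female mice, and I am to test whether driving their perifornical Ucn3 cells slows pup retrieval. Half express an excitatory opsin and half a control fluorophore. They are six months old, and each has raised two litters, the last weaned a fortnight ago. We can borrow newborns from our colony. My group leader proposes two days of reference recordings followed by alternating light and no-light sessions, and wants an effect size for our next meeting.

A hurried comparison of reference days with one laser day could mistake distraction by the light, or ordinary daily drift, for neural suppression. I need the fluorophore group and a balanced order to rule those out.

Could the reference recordings do harm themselves? They can when a virgin female is meeting pups for the first time. That single unstimulated experience may establish parenting that Ucn3 activation cannot later override, which is the reason for starting naive animals with the laser on. These mice have each raised two litters, though. That learning happened long before they reached me, and withholding baselines would preserve nothing. My group leader's plan is sound.

First, I will get them used to our room and the patch cord. Then I will make the two reference recordings, adding another if latencies are still changing. Four daily sessions will follow, with half of each group randomly assigned to light, dark, light, dark and the rest to the reverse. Light settings will be the same for both groups.

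Every session will begin with two pups, one to four days old, placed across the cage from the nest. I will film five minutes from first snout contact and take the pups out immediately if either is bitten. Someone unaware of group will score latency, number retrieved and nest time with pups.

I will analyse latency with a survival model that accounts for repeated tests, censoring failures at five minutes and including session number. The group-by-light interaction, with its confidence interval, is the effect size I will present. Before the meeting, I will check running speed and look for carryover into dark sessions, and histology will later confirm expression and fibre position. Whatever I find will apply to experienced mothers, and my slide will say so.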